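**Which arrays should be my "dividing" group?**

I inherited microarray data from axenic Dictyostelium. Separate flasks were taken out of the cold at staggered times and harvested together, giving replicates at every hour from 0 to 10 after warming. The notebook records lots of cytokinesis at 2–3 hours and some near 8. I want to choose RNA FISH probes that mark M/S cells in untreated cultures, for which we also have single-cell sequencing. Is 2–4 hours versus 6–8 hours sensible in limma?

**Best answer:** That contrast could buy you probes for growing G2 cells. Make 5–7 hours your positive group and 3 hours your baseline, and drop 0–2 hours.

Staggered flasks and arrays leave the biology unchanged. Messages accumulate ahead of cytokinesis, so your proposed baseline contains much of the M/S peak, while your positive group contains the ribosomal protein peak. Going earlier will not rescue it. Hour 1 has some mitotic-looking genes, but few of those that mark M/S in untreated cells.

In limma, fit a coefficient per hour and test (h5 + h6 + h7)/3 − h3. Shortlist significant, positive genes whose maximum lies at 5–7 hours. They should drop by hour 8, and ribosomal genes should not dominate.

The support for these exact hours is slim. Before ordering, test your single-cell cluster markers for hypergeometric overlap with the genes peaking each hour, using only genes measured on both platforms, and adjust accordingly. Then try the probes in a PCNA reporter line, expecting some late-G2 cells to light up too.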